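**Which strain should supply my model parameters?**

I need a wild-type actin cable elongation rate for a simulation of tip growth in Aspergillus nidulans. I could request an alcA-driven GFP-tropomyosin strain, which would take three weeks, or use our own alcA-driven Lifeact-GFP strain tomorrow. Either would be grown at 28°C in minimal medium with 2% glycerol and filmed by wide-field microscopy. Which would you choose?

**Best answer**

Both labels bind the structure whose natural speed you want. Anything attached to working machinery can alter its pace, so the dose matters. Neuroscientists meet this when strong expression of a slow calcium indicator makes certain mouse hippocampal neurons more excitable, changing the activity it was meant to report.

Which label interferes at your dose has to be known from measurement. Glycerol gives native levels of tropomyosin, but enough Lifeact to stabilize cables and slow their elongation about sixfold. Colony size stays normal, so your simulation would inherit the error without warning.

Of your two options, take tropomyosin on glycerol. To use Lifeact while you wait, grow it overnight and image it in minimal medium with 2% threonine plus 0.01% glucose. That combination of inducer and trace repressor gives less expression than glycerol and largely restores dynamics, with cables still visible. Expect roughly 0.4–0.6 µm/s, and check against the tropomyosin strain when it arrives, since some slowing may remain.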